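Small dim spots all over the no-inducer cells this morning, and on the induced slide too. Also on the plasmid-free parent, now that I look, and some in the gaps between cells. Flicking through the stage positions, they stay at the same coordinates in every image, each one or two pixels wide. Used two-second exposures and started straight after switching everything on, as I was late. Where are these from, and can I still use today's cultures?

These are almost certainly hot pixels on the camera, and today's cultures are fine to use. Anything in the sample would move with the stage, whereas my spots stay at the same coordinates, even where there are no cells. At one or two pixels wide, they're also too sharp for dust in the optics. Two-second exposures on a sensor that hadn't finished cooling would bring them out.

To confirm, I'll take a two-second frame with no light reaching the camera, which should show the same spots. Then I'll let the sensor reach its set temperature, allowing fifteen to thirty minutes, and repeat. Most should fade. If they don't, I'll check that the cooler, fan and defect correction are on, and shorten the exposure if the signal allows.

After that I can reimage on fresh slides, diluting the cultures if they're getting dense and keeping the inducer concentration the same. For any remaining spots, I'll subtract the median of ten to twenty dark frames taken at matching exposure, gain and temperature.

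This morning's images are fine for a qualitative look, but later dark frames won't match the warmer sensor, so I'll mask those pixels before counting foci. The spots say nothing about promoter leakiness, which I'll judge by comparing uninduced cells with the parent in the new images.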